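Anyone running pulldowns would expect more bait to capture more partner. From today's reading, though, loading extra transcription factor onto DNA beads can reduce the partner recovered, even before the DNA is nominally full. Possibly some factor detaches and sequesters it. What I take from this is that an apparently modest dose can already be too much.

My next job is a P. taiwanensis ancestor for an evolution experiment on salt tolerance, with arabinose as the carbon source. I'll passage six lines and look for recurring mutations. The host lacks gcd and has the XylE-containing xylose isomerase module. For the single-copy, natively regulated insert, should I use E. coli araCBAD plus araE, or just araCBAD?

The larger insert boosts a step that I haven't shown to be limiting, and might overshoot. AraE would be my extra bait, in pattern if not mechanism. Mutations that disable it could sweep every line, and I might mistake them for salt adaptations.

Even one copy under its own promoter can impair arabinose growth in this host, probably through overexpression. A pulldown needs some bait, but these cells can do without AraE, so I'll choose araCBAD. Because labs get differing results, I'll first compare independent clones of both designs without added salt for up to a week, on arabinose and glucose. I'll record lags as well as rates, and found the lines from a clone that starts promptly and reproducibly.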